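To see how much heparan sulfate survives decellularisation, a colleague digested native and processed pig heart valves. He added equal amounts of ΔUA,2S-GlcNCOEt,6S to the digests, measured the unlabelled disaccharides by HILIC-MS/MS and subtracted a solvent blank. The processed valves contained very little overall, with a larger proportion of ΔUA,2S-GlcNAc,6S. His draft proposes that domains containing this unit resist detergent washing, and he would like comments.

Such a pattern can arise when the internal standard adds a fixed background to the analyte it most resembles, here ΔUA,2S-GlcNAc,6S. As real material dwindles, that background claims a growing share, and subtracting solvent leaves it untouched.

Before proposing resistant domains, he should measure replicate blanks holding only the standard, and vary its dose to see whether this peak follows. He should also dilute a native digest at constant spike. If the enrichment reappears, it points to background. Valve signals that cannot be distinguished from the spiked blank count as not detected.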